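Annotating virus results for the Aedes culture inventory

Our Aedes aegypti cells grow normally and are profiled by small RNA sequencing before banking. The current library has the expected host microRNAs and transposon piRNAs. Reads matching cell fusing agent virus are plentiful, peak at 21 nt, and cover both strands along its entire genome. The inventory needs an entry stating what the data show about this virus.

1. Check whether the call rests on missing reads. Those leave status unresolved without PCR or RT-PCR, since infected cells sometimes make no viral small RNAs. This call rests on abundant reads, so proceed normally.
2. Save the length and strand plots. Genome-wide 21-nt reads in both orientations indicate processing of double-stranded viral RNA, whereas integrated fragments typically give localized antisense piRNAs.
3. Enter "siRNA profile indicates infection" for this virus, because the pattern is positive evidence of replication.
4. Add the stock and passage, since other stocks may differ.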